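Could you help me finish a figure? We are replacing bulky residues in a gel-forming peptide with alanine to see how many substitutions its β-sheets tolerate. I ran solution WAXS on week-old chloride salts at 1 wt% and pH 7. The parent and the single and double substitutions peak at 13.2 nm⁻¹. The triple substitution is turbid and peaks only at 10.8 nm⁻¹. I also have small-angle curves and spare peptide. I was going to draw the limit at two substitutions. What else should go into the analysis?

Hold off on that limit, because your triple variant may still form β-sheet fibrils. I would proceed in this order.

First, convert the peaks with d = 2π/q. You have about 4.8 Å for three samples and 5.8 Å for the fourth, which tells you that packing changed. Strands can stay 4.8 Å apart without giving a reflection there, possibly because they pack obliquely. Your new peak could be the stacking distance between sheets. Do not dismiss this because it is below 8–12 Å, as small side chains allow close stacking.

Second, and most importantly, determine secondary structure by amide I infrared spectroscopy in D₂O. Make sure no trifluoroacetate remains. Use the chloride salts at the same concentration and acidity, and age them for a week, since assemblies can rearrange over days. A strong, narrow band near 1620 cm⁻¹ supports β-sheets whatever WAXS shows. Some disordered signal near 1650 cm⁻¹ can coexist with it.

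Third, check for fibrils by cryo-electron microscopy and small-angle scattering. True failure to assemble would leave negligible scattering, no fibrils and no β-sheet band.

Fourth, fit your small-angle curves as elliptical cylinders and calculate each cross-sectional area as πab from the semiaxes a and b. A thicker cross-section in the triple variant would support altered packing, as would bundles, phase separation or a sharp peak at a spacing near 2 nm.

If you find both the band and fibrils, label the variant "differently packed β-sheets" and suggest stacking tentatively. The evidence comes from few peptide families, and testing the packing model would take diffraction from aligned fibrils. If the band is missing, consider other conformations, since the 5.8 Å peak cannot prove β-structure. Should the figure be due before these checks, say that the pattern indicates different packing, possibly reflects sheet stacking, and does not exclude β-sheets.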